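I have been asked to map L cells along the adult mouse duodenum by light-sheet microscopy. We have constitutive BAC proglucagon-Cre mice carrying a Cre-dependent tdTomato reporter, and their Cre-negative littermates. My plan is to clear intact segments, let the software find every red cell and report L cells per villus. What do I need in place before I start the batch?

First I need to know which red cells are L cells. In mouse small intestine, this driver also labels GLP-1-negative mesenchymal cells in the villus core, so counting every red object would inflate my answer. Our imaging will be in adults, and my check must be too, because the stromal label is undetected at birth.

I'll reserve some duodenum for sections, including tissue from Cre-negative littermates that carry the reporter. I'll co-stain tdTomato with GLP-1 and count the epithelium and lamina propria separately. Red mesenchymal cells that lack the hormone and appear only with Cre mean that stroma is labelled.

Separate co-stains with vimentin and α-smooth muscle actin can help characterise them. Neither will serve as an automatic filter, since each catches only some labelled stromal cells and vimentin also stains some L cells. I'll judge position, shape and hormone together.

If anyone later uses this cross for a knockout, the driver alone won't justify blaming L cells. For my map, I'll segment the villus cores separately, check that boundary against the stained sections and leave core cells out of the L-cell total.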